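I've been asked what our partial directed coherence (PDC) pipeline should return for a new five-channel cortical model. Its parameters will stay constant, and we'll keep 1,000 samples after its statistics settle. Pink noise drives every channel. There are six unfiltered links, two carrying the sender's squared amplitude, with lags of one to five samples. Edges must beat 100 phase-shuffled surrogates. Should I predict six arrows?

Most people would ask about drift, but we will record only after the statistics have settled. What holds my attention is that the pipeline dictates the shape of the explanation. A fit denied the right shape still does its best, by moving whatever it is allowed to move. In studies of spatial memory, prescribing how many points attract remembered dots can merge separate regions and misplace the fitted points.

We prescribe linear dependence, and the movable quantities are the weights between every pair of channels. Two links don't obey the prescription, so the fit will probably borrow other channels to approximate them. The analogy can't tell me how far that spreads. It is a particular finding about PDC that a couple of nonlinear links can yield a dense network, wrong even in its linear parts. The false edges can also beat the surrogates, so we could mistake a sparse circuit for a richly connected one.

I'll predict possibly many more than six arrows, adding that labs disagree about this effect. To check, I'll generate about 100 realisations, with and without the squaring, and count how often each absent edge appears. It should be around our significance level or below. I'll also run the nonlinear measure PMIME (partial mutual information on mixed embedding), covering five lags. It can fail with band-limited coupling, but our links are unfiltered, so I'll prefer it if PDC fills up with extra edges.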